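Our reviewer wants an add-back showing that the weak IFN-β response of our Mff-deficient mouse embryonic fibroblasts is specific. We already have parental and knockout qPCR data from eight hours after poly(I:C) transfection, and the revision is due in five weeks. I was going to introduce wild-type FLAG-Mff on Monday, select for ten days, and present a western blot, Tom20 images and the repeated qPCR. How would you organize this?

Skip selection. Stably expressed wild-type Mff can become hyperphosphorylated at its inhibitory AMPK site, leaving IFN-β low even when your western and Tom20 images look restored.

Transfect on Monday, stimulate on Tuesday, and collect RNA eight hours later, including empty-vector and unstimulated controls. Show the reviewer the ratio of phospho-serine-146 Mff to total Mff beside the parental ratio. This validates the add-back and checks an effect for which evidence remains limited.

Should the reviewer insist on stable cells, use S146A, which restores induction while largely escaping AMPK regulation.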